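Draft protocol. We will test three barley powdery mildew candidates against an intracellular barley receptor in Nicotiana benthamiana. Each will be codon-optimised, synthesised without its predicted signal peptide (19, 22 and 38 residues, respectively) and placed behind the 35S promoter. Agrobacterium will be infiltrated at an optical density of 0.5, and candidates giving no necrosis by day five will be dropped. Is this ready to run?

Comments. Each verdict rests on one altered protein, assumed to be normal apart from the intended loss. But a change made for one purpose often disturbs whatever lies beside it. In antibody mapping, a mutation that adds a sugar to cover one patch of HIV's envelope also blocks antibodies to the adjoining patch, hiding that response.

Here the target is secretion, and its neighbour is the start of the mature protein. The 38-residue prediction is unusually long. If it overshoots, we could lose residues needed for folding or detection and reject a recognised candidate.

In rust, such a cut can eliminate necrosis although a form four residues longer, or the uncut protein, works well. Another effector works only when trimmed. For mildew this is a suspicion, which these revisions would test.

1. Obtain all three complete coding sequences, and make full-length and predicted mature constructs.
2. Run a second predictor, doubting any disputed site or any beyond about 30 residues.
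3. For the third candidate, add deletions of 20, 26 and 32 residues, plus any alternative site.
4. Compare them in one vector, with and without the receptor, beside a known recognised pair, and keep any candidate giving reproducible receptor-dependent necrosis.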